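Dear student,

A deadline that suits quick responders makes slow ones look incapable.

Morpholinos, molecules that make cells skip a piece of RNA, act within days in flat cultures. In mature lab-grown retina their effect can build for weeks, possibly because entry is slow, so the familiar schedule makes a useful one look feeble.

Frog eggs injected with RNA for the channel polycystin-2 give no detectable current after the customary few days. At a week they do, perhaps because the protein reaches the surface gradually. In each case, a borrowed timetable turns delay into failure.

Now to your project.

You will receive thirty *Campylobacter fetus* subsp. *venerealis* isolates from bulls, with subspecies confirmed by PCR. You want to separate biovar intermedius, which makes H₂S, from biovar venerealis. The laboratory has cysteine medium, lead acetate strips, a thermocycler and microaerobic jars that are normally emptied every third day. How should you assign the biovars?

That jar rota could easily become your borrowed timetable. Blackening is your current or your skipped RNA, and a slow producer discarded on day three would be recorded as venerealis. About a fifth of intermedius isolates are still negative then.

The eggs and retina cannot tell you how long to wait. Here the evidence, though limited, supports five days. Incubate sealed cultures microaerobically at 37 °C with an uninoculated control. Treat white strips at 72 hours as undecided, and reread on day five, when most stragglers will have appeared. Check the remainder by L-cysteine transporter PCR, expecting 714 bp for intermedius and 310 bp for venerealis.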